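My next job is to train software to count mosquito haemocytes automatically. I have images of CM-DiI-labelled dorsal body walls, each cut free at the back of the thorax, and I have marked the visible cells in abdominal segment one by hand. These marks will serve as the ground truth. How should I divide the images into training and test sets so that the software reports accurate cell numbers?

Your cut passes through flight muscle right beside the segment you annotated. Severed fibres absorb CM-DiI and hide haemocytes, so the software would learn your undercount and still score well on testing. Collect new images before dividing anything. Restrain labelled, cold-anaesthetised mosquitoes intact, with their wings out of the way, and take focal stacks of segment one through the dorsal cuticle. Annotate those, accepting that pigment and depth may still conceal some cells. Then assign whole animals to either training or testing, and use the finished counter on intact preparations too.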